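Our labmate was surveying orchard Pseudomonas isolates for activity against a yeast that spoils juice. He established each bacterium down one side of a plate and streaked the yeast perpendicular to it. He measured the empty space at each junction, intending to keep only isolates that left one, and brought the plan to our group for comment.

Growth beside a producer does not rule out inhibition farther away. Whether this happens with his yeast is unknown, but reading only the junction cannot reveal it. He should swab the yeast evenly, so that dwindling inoculum cannot imitate an effect, and prepare identical plates without Pseudomonas. Once those controls grow uniformly, he should compare whole streaks, recording where any sparse or empty stretch starts and stops. Isolates that suppress a distant stretch deserve a fresh repeat. Only a streak resembling its control all the way along justifies an inactive score.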